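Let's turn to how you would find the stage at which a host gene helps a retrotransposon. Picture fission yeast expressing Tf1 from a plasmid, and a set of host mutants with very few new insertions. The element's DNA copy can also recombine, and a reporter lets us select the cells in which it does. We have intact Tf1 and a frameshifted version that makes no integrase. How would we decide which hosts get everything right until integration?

Add an element with a disabled integrase active site, and compare both defective elements before judging any host. In this system, taking integrase away costs about half the recombination. Leaving a stable but dead enzyme costs only about a third. Matching the frameshift can therefore conceal a shortfall.

Give all three elements the same reporter, and take at least three independent isolates of each. Make sure both mutants transpose at background and the dead enzyme is normally abundant. Induce for four days in liquid, then count recombinants per viable cell, because printed patches hide twofold changes. If the active-site mutant repeatedly comes out higher, that is your baseline. If they tie, keep the frameshift. Let replicate scatter set your cutoff.

Yes, at the back? "Will that definitely give the right answer for our mutants?"

No. A host can pass despite poor expression, and a low score doesn't prove an early block. So blot every candidate for integrase and the structural protein Gag, and set aside those with either down at least twofold. Measure the DNA copy in low scorers, and follow up the rest as integration candidates.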